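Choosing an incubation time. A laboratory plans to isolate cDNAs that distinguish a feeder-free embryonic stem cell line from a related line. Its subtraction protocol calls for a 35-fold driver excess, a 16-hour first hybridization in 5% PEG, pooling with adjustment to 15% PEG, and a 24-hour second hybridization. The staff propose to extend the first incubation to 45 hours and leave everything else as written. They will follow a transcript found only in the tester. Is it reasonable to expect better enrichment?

Yes. Under these conditions, a longer first hybridization improves enrichment, and the library still amplifies after 45 hours.

Lengthening this step causes trouble when PEG stays at 5% through both hybridizations. Embryonic stem cell cDNA handled that way yields no amplifiable library once the first step passes about 18 hours, probably because too few single strands remain to form hybrids bearing both adapters. This laboratory's protocol, however, already goes to 15% at pooling. That is the condition under which a long first step pays off, so the proposal needs no further adjustment.

The work proceeds in the ordinary way. Each adapter-ligated tester portion is denatured with driver and annealed for 45 hours in 5% PEG. The portions are combined without another denaturation and brought to 15%, which takes 2.5 µl of 55% stock for a 10 µl pool. After 24 more hours the sample is amplified, and the marker is measured against unsubtracted tester. Low levels of shared transcripts are normal in the product. The laboratory should adopt the 45-hour incubation as proposed.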